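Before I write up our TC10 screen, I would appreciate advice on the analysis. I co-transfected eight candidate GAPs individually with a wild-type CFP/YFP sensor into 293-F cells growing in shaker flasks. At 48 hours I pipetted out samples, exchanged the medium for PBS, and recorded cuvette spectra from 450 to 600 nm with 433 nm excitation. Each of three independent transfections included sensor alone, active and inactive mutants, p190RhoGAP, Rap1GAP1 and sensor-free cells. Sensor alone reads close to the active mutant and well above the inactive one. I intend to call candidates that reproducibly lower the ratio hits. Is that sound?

Your spectra reflect the balance of GTP-bound and GDP-bound sensor at the moment of reading. Active sensor gives more acceptor emission relative to donor emission, and a GAP lowers that ratio, provided there is active sensor to begin with.

Cuvette assays can lose that starting activity when adherent cells are harvested with trypsin. In HEK293T monolayers, harvesting takes overexpressed TC10 sensor from nearly fully active to baseline, so GAPs have to be measured with the cells attached. Your cells grew in suspension and were sampled by pipette, with no detachment step, and your sensor reads near the active mutant in the cuvette itself. Your approach is sound, and you can analyze the data you have.

1. Subtract the spectrum of the sensor-free cells from each sample in the same transfection, using a blank of similar cell density.
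2. Divide emission near 527 nm by emission near 475 nm to obtain R.
3. Put the samples on a common scale with (R − R_inactive)/(R_active − R_inactive), using that day's mutants. Report the sensor-only value so that readers can see how much room there was for a decrease.
4. Confirm that p190RhoGAP lowers the ratio and Rap1GAP1 leaves it about the same. As in any screen, a run whose positive control fails cannot support negative calls.
5. Subtract the sensor-only value from each candidate's value within each transfection. Show all three differences with their mean and spread, and call consistent decreases beyond the control variation hits.
6. Check that negative candidates were expressed, and state whether each construct was full length or an isolated catalytic domain. The two can behave differently, so test both where you can.

Describe the hits as proteins that reduce TC10 activity when overexpressed in these cells. Showing that they act directly on TC10 would take a further experiment, such as an assay with purified proteins.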